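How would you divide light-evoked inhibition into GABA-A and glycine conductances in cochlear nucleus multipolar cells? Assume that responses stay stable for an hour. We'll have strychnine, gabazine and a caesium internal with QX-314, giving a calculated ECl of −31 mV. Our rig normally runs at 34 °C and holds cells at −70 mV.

Rundown is the familiar objection to sequential blockers, but an hour's stability gives you enough time.

Be wary of inheriting one default for two different responses, because either may fall where it barely registers. A bacterial mutant can seem to have lost indole's protection against antibiotics when it merely needs a different dose.

Your default is −70 mV. GABA currents can reverse near −65 mV, some 15 mV below glycine currents, despite that calculated ECl. Amplitudes would then understate the GABA/glycine ratio three- to fourfold.

The effect is unexplained and varies among labs, so check by measuring both curves in every cell. Step from −105 to +15 mV in randomised 10 mV increments, with four repeats and ten seconds between trials. Repeat in strychnine, then confirm block with gabazine. Subtract the baseline, average 4–20 ms after stimulus onset, and correct voltages for junction potential and series resistance. Control minus strychnine gives glycine. Find each reversal, and calculate the conductance shares from slopes at −60 mV.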